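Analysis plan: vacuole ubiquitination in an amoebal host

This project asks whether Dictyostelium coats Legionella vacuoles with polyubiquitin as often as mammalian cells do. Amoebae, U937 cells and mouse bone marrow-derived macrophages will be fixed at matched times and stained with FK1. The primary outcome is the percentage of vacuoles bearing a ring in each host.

Because cytosolic polyubiquitin can conceal rings, we will first compare wild-type and dotA controls in intact cells of every host. If they separate clearly, we will score intact cells. Both mammalian hosts usually permit this, with roughly 55–80% of wild-type vacuoles positive.

If bright cytosol obscures any positive control, we will declare that count unreliable, gently break all three cell types, and stain vacuoles spun from postnuclear supernatants onto coverslips.

Concealment varies between laboratories for U937 and is unconfirmed for Drosophila Kc167, so our own controls must decide for amoebae.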